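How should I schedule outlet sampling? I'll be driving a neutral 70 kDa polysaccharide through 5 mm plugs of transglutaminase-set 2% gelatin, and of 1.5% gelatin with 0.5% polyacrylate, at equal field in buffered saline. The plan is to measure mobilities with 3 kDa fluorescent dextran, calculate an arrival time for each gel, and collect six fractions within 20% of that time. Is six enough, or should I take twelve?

Either schedule borrows its clock from a much smaller molecule. Passage through a network can depend on the size of what is passing, and the dependence can change with the recipe. Borrowed times may then be early for one material and late for another, so that no shared correction fixes both.

That can happen with your pair. In plain gelatin, a 70 kDa tracer can take roughly twice as long as a 3 kDa one, probably because it is sieved. With polyacrylate the order can flip, for reasons still unconfirmed, and it can arrive in about two-thirds of the time. You would stop collecting before the front left the first gel, and start after it had left the second. Twelve fractions in those windows would miss both arrivals too.

Experience differs from lab to lab, so don't simply adopt my factors. Put a pilot ahead of the collection day, with 3, 10 and 70 kDa dextrans, each in at least three plugs of each gel. Get the field from E = IR/L, using the current, measured resistance and plug length. Record front speed with the field on and for an equal time off, and calculate μ = (v_on − v_off)/E. Plot μ against size to see whether your gels diverge. Then centre each window on L/(μE), using that gel's 70 kDa value, and let the pilot's scatter set the width and number of fractions.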